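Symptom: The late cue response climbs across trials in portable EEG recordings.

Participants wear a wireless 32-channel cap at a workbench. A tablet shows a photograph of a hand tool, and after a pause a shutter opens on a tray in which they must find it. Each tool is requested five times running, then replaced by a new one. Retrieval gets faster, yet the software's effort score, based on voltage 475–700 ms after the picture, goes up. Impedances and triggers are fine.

Likely cause: The software assumes a late positive component (LPC). Object photographs can instead evoke a negative slow wave, which raises voltage as it fades with repetition.

Fix: Re-reference to averaged mastoids, combine all repetitions, plot Fz, Cz and Pz, and map the window. Keep the LPC label for a centroparietal positivity. For a sustained frontocentral negativity, take signed mean Cz voltage and report rises as a shrinking negativity. Measure the N2 (200–250 ms) and N400 (350–450 ms) separately. Drop the effort label, since the slow wave's meaning remains uncertain.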